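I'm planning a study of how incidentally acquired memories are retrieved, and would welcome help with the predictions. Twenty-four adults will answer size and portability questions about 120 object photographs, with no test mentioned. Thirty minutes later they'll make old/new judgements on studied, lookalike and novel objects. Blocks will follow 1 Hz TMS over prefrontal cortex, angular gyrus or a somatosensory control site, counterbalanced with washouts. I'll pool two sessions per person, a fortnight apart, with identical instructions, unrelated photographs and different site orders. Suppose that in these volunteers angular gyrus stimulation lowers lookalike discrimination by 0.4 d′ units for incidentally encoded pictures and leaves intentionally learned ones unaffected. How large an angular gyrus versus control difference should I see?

The 0.4 effect applies only when pictures are encoded incidentally, so the prediction depends on whether that is true in both sessions. In the first it should be, because nobody has been told about a test. But that session ends with a memory test, under brain stimulation, that they are unlikely to forget. When they return a fortnight later to identical instructions, most will expect another, and will know that it requires telling pictures from close lookalikes. They can easily study the details while answering the size and portability questions. New photographs prevent item carryover, and counterbalancing handles site order, but neither removes that knowledge.

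Would expectation merely improve performance at every site and cancel in the subtraction? That would be so if stimulation affected both kinds of memory equally. On your assumption it leaves intentionally learned pictures untouched, so the change in strategy removes the very effect you are measuring, in half your data.

The first session should give a deficit of about 0.4 and the second close to zero, to the extent that people study deliberately. With equal weighting, the pooled deficit is roughly 0.4 minus 0.2 times the fraction who switch. If half switched you would get 0.3, but I would expect most to do so.

To preserve incidental encoding, give each person just one surprise test and recruit more volunteers to recover precision. If you keep both sessions, make the first your primary analysis, report the second separately, and ask afterwards about expectation and strategy.

As planned, expect lookalike discrimination to be roughly 0.2 d′ units lower after angular gyrus than control stimulation, about half the true incidental effect, or a little more if some participants don't change their approach.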